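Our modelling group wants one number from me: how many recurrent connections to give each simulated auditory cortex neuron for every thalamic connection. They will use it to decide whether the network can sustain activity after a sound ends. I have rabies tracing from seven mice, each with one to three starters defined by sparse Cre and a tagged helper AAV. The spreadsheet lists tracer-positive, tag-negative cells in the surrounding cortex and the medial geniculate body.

I should subtract a no-Cre background from the cortical counts before giving the modellers anything. Leaky TVA expression lets tracer directly into nearby cells whose tag is too faint to stain. With so few starters, these could rival the real local inputs while leaving thalamus clean, so the raw ratio could build spurious recurrence into the model.

I need several Cre-negative mice with identical batches, doses, coordinates, sampling and survival time, since labelling builds up. After checking that their thalamus is empty, I will calculate (mean cortical count − mean control count)/mean thalamic count, bootstrapping animals in both groups for an interval.

Then I will recalculate each brain's ratio using the highest control count. Brains at or below that count stay in, marked as indistinguishable from background locally.

The modellers get raw, corrected and stress-tested values and should run all three. If sustained activity needs the raw value, our anatomy does not support it. I must also warn them that these ratios describe labelled cells, a small and possibly biased sample of connections.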